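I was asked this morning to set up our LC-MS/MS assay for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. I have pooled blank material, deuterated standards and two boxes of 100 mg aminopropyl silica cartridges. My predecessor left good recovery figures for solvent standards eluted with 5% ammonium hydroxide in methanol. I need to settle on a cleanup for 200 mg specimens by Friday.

Those recoveries all come from solvent standards, so they cannot tell me where meconium elutes. Methanolic ammonia would bring its interferences along. With acetonitrile as the solvent, ammonia should release EtS and leave both EtG and the interferences behind.

I'll homogenize each specimen with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Every cartridge reagent will be a fresh 1 mL portion. After conditioning with methanol and 1% aqueous formic acid, I'll load, wash with methanol and dry for three minutes.

I'll collect EtS in 5:95 ammonium hydroxide (25% stock)/acetonitrile. Next comes 1% formic acid in methanol, which sends interferences to waste while EtG stays put. I can only count on that after the ammonia. Following another methanol wash and drying, I'll collect EtG in 3% formic acid in methanol.

The fractions must evaporate separately, or I'll make signal-suppressing ammonium formate. I can then combine them in 100 µL of 0.1% aqueous formic acid. My first job is to assay every fraction from spiked meconium, since our sorbent may behave differently.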